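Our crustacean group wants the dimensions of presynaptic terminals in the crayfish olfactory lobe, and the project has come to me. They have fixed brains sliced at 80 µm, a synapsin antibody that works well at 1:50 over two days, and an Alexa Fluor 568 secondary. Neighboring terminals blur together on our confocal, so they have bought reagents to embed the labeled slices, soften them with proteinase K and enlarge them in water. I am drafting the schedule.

Brightness is likely to be my limit. Some dye will be lost in polymerization and digestion, and even threefold enlargement dilutes what is left 27-fold. A single staining may not be enough. Proteolysis need not destroy every binding site, so the key addition is another full antibody round on the digested gels, costing at least four days.

First I will label the slices, including a nuclear dye, and reserve one per brain unexpanded. The others get 0.1 mg/ml Acryloyl-X overnight, 2–2.5 hours of polymerization at 37 °C, and a night in 8 U/ml proteinase K at room temperature.

Next I will clear out the protease with PBS and repeat the primary exactly as before: 1:50 for two days at 4 °C, in PBS containing 0.2% Triton X-100 and 2% goat serum. After washing, the secondary goes on at 1:250 in PBS with 1% goat serum for two more cold days. Only after another wash will I start the six 15-minute water changes.

Each specimen needs its own expansion factor, E. I will average ten nuclear diameters in the gel and divide by the average of ten from the same cell type in the reserved slice. Terminal sizes get divided by E. To look for warping, I will align before and after images of one nucleus with a similarity transform and map the residual with a B-spline. I will also inspect labeling at several depths.

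The case for restaining is qualitative and comes from insect tissue, so crayfish needs a pilot. One brain will supply gels stained once, fully restained, restained with secondary alone, and never given primary. I will compare background-subtracted means, multiplied by E³, at matched settings and depths. If the full repeat beats secondary alone, fresh primary is probably contributing. If only background grows, or one round is ample, I will omit the repeat.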